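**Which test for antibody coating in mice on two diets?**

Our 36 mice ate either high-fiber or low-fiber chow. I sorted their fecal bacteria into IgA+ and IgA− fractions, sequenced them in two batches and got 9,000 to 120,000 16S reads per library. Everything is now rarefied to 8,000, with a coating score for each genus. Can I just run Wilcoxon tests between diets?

**Best answer:** Go back to your raw totals first. Unequal depth between a mouse's two fractions can influence its scores despite rarefaction, creating or hiding a diet effect.

Calculate rel_depth = log2(IgA+ reads / IgA− reads) per mouse. Evidence on the effect's size is thin, so test it with batch by PERMANOVA on Euclidean distances between score profiles. Then fit score ~ diet + rel_depth + batch + age + sex, accounting for shared cages and controlling false discoveries. Show results with and without rel_depth. If the diets hardly overlap on it, resequence or call the comparison confounded.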